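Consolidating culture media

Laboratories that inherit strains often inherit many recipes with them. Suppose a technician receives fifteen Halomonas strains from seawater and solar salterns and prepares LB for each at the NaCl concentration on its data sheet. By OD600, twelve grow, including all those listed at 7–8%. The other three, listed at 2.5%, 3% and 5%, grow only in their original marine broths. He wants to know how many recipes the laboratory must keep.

All three failures received relatively little NaCl. That pattern points first to salt, because a data sheet value applies to its original medium, and the requirement in LB is frequently higher. The reason is unsettled, although matching NaCl does omit the other salts in marine broth. Concluding now that these strains need marine minerals would probably preserve unnecessary recipes.

Make 8% LB the default, even for strains described as preferring low salt. One litre contains 10 g tryptone, 5 g yeast extract and 80 g NaCl in total, so Lennox premix needs another 75 g. Expect it to suit roughly four strains in five. Keep 2% LB as the fallback.

Revive each strain in the test medium beside an original-medium control, at whichever of 28 °C and 37 °C is closer to its recommendation. Wait 14 days before declaring failure, and verify new growth by a second passage. Where both levels work, weigh growth rate and maximum density, either of which may be lower than in the original broth.

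A marine recipe needs keeping for strains that fail at the listed level, 2% and 8%. Even then, a specific deficiency is demonstrated only by restoring growth with that component.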